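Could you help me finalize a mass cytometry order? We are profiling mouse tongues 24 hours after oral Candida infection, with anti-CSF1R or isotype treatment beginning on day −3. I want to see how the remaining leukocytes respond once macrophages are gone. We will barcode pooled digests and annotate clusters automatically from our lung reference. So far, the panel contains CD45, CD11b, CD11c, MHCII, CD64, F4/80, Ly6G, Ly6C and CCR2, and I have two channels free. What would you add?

Add Langerin and EpCAM, and expect macrophage-like cells to remain. In infected tongue, your four-day course should chiefly eliminate Langerin⁺ dendritic cells, leaving Langerin⁻ CD11c⁺MHCII⁺ cells close to control levels. Your lung reference could misname the vanishing cluster as macrophages, because it is CD64-high.

Annotate the CD11c⁺MHCII⁺ clusters manually using Langerin and CD11b, setting Ly6C⁺CCR2⁺ recruits apart. The supporting evidence is slim, so check absolute numbers against infected isotype controls by running an aliquot with beads on a flow cytometer. If the pattern holds, reframe your question around Langerin⁺ dendritic cell loss.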